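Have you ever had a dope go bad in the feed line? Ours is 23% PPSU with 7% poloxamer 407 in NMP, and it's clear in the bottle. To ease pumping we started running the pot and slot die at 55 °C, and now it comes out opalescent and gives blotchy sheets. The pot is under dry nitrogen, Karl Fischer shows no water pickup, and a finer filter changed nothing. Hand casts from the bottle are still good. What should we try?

Heating is very likely taking the dope past its cloud point. PPSU and poloxamer 407 (Pluronic F127) in NMP separate as they warm. At 23% PPSU the limit is only around 8% poloxamer even at 25 °C, depending on the grades, so you have little room for heat. Dry dope, no benefit from filtration and good casts from the bottle all fit that explanation.

To check, put some bottle dope in a dry, sealed vial and warm it from room temperature to 60 °C in 5 °C steps, holding for about twenty minutes at each. Shine a light through it beside an unheated vial. If it clouds on heating, you have your answer, even if it is slow to clear on cooling. Hold a vial at your intended operating temperature for a full run's duration too, since separation can be slow.

Then run the pot, line and die below the onset, ideally by 10 °C, but avoid a cold line, since the dope can gel near 5 °C. If you need to cast before testing, go back to the old temperature. Measure the actual wall temperatures, because heat tape and die cartridges can run well above their setpoints. Flush out the cloudy material with dry NMP and then fresh dope before judging the result.

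Dope that stays cloudy at room temperature may be recoverable. Chill it sealed to about −16 °C, where it may gel, then let it return to 20 to 25 °C without heating. Cold favors mixing, but the time needed is uncertain, so try a vial overnight and check that it comes back clear and free of lumps.

To make pumping easier at the lower temperature, use a shorter, wider line, add some nitrogen pressure within the pot's rating, or reduce the flow and web speed together. Just 20% more bore roughly halves the line's pressure drop. If you really need the heat, try 4 to 5% poloxamer or a point or two less PPSU, then recheck the cloud point and membrane performance.

If the vial stays clear at 60 °C, collect dope from the pot and the die exit. Haze only at the exit points to a hot spot, residual cleaning liquid or separation promoted by shear, so flush and try half the flow. Haze that disappears on centrifuging without leaving a separate layer suggests nitrogen microbubbles, which call for degassing and less pot pressure.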